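No clear zone, no inhibitor: that is how I would have misread a screen of soil isolates for compounds that restore penicillin's effect on resistant bacteria. Weak producers can need ten times the usual penicillin to show themselves, probably because the partly blocked resistance enzyme still handles the low dose.

My other reading concerns counting tumour cells in blood. Directly labelled cytokeratin antibodies perform well on high expressers but lose most low expressers, which need a brighter, indirect stain. Both tests were tuned on strong examples, and both round weak ones down to zero.

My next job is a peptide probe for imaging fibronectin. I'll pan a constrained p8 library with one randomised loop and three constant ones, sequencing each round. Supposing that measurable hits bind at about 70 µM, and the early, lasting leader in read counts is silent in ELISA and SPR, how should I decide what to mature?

That leader could be my weak producer or dim cell, with panning probably more sensitive than either assay. Demanding a positive could throw away my best parent, though precedent is thin. Unlike a stain, SPR may not be made sensitive enough, so I need other ways to tell binding from fast growth.

I'll keep the leader and my best confirmed hit, and see whether that peptide competes with the leader's phage. I'll also pan single-site NNK variants twice, preserving cysteines, with and without fibronectin. If the target makes a difference, I'll fix the original loop, randomise the other three separately on p8, and save p3 for the improved descendants.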